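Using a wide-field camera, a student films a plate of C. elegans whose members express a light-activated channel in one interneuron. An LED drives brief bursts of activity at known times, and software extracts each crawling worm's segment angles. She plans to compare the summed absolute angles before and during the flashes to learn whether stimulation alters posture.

**Why might her comparison miss a response?** The sum blends rhythmic undulation with turning. One usually falls as the other climbs, leaving little net change.

**Would signed averages or phase tests settle it?** They might not, because amplitude can change without favoring any side or phase.

**What should she calculate?** She should recover undulation from the first two principal components of pooled wild-type postures, then subtract it from each frame to obtain turning. She should sum each mode's absolute angles and average the two sums separately around flashes, keeping only forward locomotion.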